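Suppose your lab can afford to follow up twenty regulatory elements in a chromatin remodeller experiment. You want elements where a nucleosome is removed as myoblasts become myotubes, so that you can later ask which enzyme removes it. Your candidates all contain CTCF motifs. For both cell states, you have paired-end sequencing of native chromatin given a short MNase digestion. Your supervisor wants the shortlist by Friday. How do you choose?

Most people would count 130–200 bp fragments and rank the biggest drops, but that may select sites that lost CTCF and never had a nucleosome there. In this preparation, a bound site can give you fragments around 122–137 bp, trailing up into nucleosome territory. You could spend months hunting the enzyme behind an eviction that never happened.

So make two tracks. Take 162–188 bp, nucleosomes with some linker attached, to see the flanks. Take 122–137 bp to see the centre. Leave out what lies between. Yes, that includes 147!

Different labs get different answers here, so look for yourselves. Plot length against motif distance in the more strongly bound state, and start your long window above the central blob. Then group sites by their central signal in that state, and compare both tracks across equally digested samples.

Does a shrinking central peak earn a place on your list? Only provisionally. It might be CTCF, or it might be a fragile nucleosome. You need CTCF ChIP in both states, and H3 ChIP at light and heavier digestion. Spend your twenty slots where central histone really falls with differentiation.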